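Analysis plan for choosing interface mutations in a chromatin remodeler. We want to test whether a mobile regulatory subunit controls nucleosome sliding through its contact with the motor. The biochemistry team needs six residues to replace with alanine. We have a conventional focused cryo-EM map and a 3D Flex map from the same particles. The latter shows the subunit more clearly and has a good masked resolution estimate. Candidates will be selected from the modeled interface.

A shortlist read straight from the flexible map could target apparent side-chain contacts that are really noise. Its half-maps depend on one deformation model, and tight masking can hide the resulting spurious correlation.

Before selecting residues, we will calculate masked and unmasked Fourier shell correlations from both pairs of unfiltered half-maps, through to Nyquist. An unmasked high-frequency plateau, bump or rise confined to the flexible reconstruction will flag possible overfitting. Its consequences for protein density are not established, so we will exclude detail at or finer than its onset.

A flagged map will be used solely to position the mobile subunit, whose local resolution must be clearly coarser than the onset. After low-pass filtering to that local resolution, we will fit a predicted structure with distance restraints. We will then refine the assembled model against the conventional focused map under reference restraints. Mutations will sample the contacting surface, with specific side-chain interactions claimed only where the conventional map resolves them.

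If the unmasked curve is clean and density improves, the flexible map may guide selection within its local resolution.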